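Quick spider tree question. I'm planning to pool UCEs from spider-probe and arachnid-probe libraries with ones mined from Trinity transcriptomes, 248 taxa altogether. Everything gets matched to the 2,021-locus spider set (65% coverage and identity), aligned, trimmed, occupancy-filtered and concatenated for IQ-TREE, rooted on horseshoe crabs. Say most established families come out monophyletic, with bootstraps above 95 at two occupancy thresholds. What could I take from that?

With three kinds of data in one matrix, I'd first ask whether taxa could be grouping by how they were sequenced. The arachnid-probe libraries will recover only part of the spider set, and transcriptomes will supply expressed exons without the intronic flanks, so the missing data will be patterned by source.

For that to explain your result, though, source would have to track family membership closely, and the artefact would have to outweigh the real signal in hundreds of loci. Spider UCEs are largely exonic, so transcripts and captured contigs cover much of the same sequence. Matching everything to one reference puts homologous regions together, while trimming and occupancy filtering remove much of the poorly shared material. IQ-TREE also treats missing sites as unknown, so shared gaps don't count as shared characters. Patchy overlap can still unsettle a short branch or a poorly covered taxon, but it is very unlikely to manufacture dozens of families already recognised on other evidence.

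Strong grouping by source would instead split families sampled by more than one method. Any such family that holds together is direct evidence that the pooling works, and marking source on the tips will show readers that. Agreement at two occupancy thresholds adds that the groups don't depend on one choice about the sparsest loci.

So you could take the result at face value. The three sources can be combined into a useful matrix, and the recovered families are well supported as monophyletic for the species you sampled, consistently across both filters. That gives you a sound family-level framework, with the few exceptions as candidates for closer taxonomic study and the relationships among families to be read from their own branch support.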